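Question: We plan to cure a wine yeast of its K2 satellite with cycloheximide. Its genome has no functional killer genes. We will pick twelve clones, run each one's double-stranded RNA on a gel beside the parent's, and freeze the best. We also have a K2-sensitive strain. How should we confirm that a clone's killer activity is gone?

Best answer: Most people would worry about a chromosomal toxin surviving the cure, but your genome rules that out.

You are trusting agreeing negatives, which mislead when one fault can produce them all. Similarly, antibodies can agree on a wrong protein band, probably because they recognise overlapping regions. On killer plates, clearing, staining and colony counts all need inhibition or death, so together they can miss a lawn that merely changes shape.

That trap requires every test to depend on harm to the lawn. Your gel doesn't, since it looks directly for the RNA encoding the toxin.

Use the ordinary assay. Spot clones and parent on a methylene blue lawn of the sensitive strain at pH 4.6, and read around day five. Provided the parent kills, keep a clone that has lost both killing and the satellite band.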